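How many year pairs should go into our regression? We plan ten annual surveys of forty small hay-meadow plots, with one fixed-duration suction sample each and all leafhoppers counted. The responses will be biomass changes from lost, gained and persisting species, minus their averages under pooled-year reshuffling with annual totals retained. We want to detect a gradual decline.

Best answer: Before choosing pairs, notice that you subtract something which tracks the effect you seek. Extra replication then only sharpens a biased answer. Retained totals put falling leafhopper numbers into every shuffle, so even all 45 pairs would miss a uniform decline.

Rebuild the responses first. Randomly halve the individuals in each plot-year, and partition the halves against each other, both ways, as lag-zero controls. Use those same halves between years, A with A and B with B. Start from each of the first five years, keeping lags with at least two pairs. Regress each component on lag, controls included, with random effects for plot, starting year and comparison year. As pairs share samples, fit 1,000 random subsets that use any plot-year only once, and report the median with the 2.5th and 97.5th percentiles.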